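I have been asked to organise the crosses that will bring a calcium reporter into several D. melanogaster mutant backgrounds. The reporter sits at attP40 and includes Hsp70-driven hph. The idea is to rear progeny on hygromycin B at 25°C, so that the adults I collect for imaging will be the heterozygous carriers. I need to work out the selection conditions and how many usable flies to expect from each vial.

My instinct is to trust the leaky promoter, but that is unsafe with hph. Homozygotes with the Hsp70-CP6 version at VK00033 need heat during development, even though three other drug markers there manage without it. I have another site and only one copy, so I will assume heat is needed until I have checked.

I will rear heterozygotes and matched non-carriers from each background on solvent and on doses covering at least 35 to 65 µg/mL. One set stays at 25°C. Its duplicate gets 30 minutes in a 37°C bath, three-quarters submerged to spare the parents, starting a day after setup and repeated every two days for a week. Then the parents come out and I wait two weeks.

Heat kills some flies by itself, so each count gets divided by the solvent count with the same genotype and heating. That tells me what works and what yield to expect, without explaining why.

I will take the lowest dose that kills every non-carrier and spares carriers, unheated if possible and heated otherwise. If nothing qualifies, I will revise the doses.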